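If a cell expresses one gene that you gave it, must it express the others? With three or more premixed plasmids, it often doesn't, at least detectably. Even abundant uptake is no guarantee, and the reason is unknown. The general mistake is to let one product certify another without looking in the same cells.

Exercise.

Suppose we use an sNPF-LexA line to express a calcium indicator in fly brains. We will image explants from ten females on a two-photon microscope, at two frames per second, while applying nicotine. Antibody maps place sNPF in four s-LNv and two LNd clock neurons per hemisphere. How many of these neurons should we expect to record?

Solution. Multiplication gives 120, but only if the tool covers the whole group, and cells it skips drop silently out of the data. Here native peptide corresponds to the marker plasmid, and the indicator to its supposed companion. The resemblance is one of logic only, but suggests that 120 could be far too high.

A related tool strengthens the suspicion. One sNPF-GAL4 line labels about zero of these cells per hemisphere in females and under 0.5 of each type in males, even with antibody-stained 40xUAS-mCD8::GFP, probably because it copies the gene's regulation incompletely. LexA needs its own count. Fix some females about 20 hours after lights-on, find the neurons by Timeless and PDF staining, and score the indicator. Multiply positives per hemisphere by your usable hemispheres, and change drivers if the answer is near zero.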